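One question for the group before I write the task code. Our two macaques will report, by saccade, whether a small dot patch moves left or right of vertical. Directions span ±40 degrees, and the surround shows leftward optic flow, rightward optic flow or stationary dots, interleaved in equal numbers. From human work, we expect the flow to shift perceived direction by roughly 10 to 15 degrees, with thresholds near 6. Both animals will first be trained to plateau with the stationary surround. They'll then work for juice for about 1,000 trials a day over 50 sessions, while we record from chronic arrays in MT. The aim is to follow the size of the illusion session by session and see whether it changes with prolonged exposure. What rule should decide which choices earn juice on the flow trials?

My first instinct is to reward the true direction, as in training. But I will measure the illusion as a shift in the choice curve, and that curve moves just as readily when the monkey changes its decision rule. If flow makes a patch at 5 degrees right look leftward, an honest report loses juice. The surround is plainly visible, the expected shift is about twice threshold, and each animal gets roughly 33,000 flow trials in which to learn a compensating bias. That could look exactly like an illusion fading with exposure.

I need a rule under which compensating earns nothing extra. Paying randomly near vertical and truthfully elsewhere falls short, because the remaining errors occur mostly when flow opposes the patch. Compensation removes those errors and costs nothing inside the band. Widening the band weakens that pull, but supplies nothing to oppose it. Whether it matters within 50 sessions is beyond what I can deduce. There is experimental evidence, though limited, that over long training measured biases can shrink substantially even with ambiguous trials rewarded randomly.

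If the reward boundary sits at the animal's own perceived vertical, honest reporting already earns the most. I can estimate that point by fitting all three surrounds together, with a shared decision bias and a separate perceptual shift for each flow, fixed at zero for stationary dots.

I'll reward choices according to which side of that flow's estimated boundary the patch falls on, leaving out the shared bias so that a side preference still costs juice. I'll update after every trial, starting from broad human priors and later from the animal's previous sessions. First I'll check that the code recovers both stable and fading illusions in simulated learners, since any flow-specific strategy the monkey did acquire would be read as perception.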